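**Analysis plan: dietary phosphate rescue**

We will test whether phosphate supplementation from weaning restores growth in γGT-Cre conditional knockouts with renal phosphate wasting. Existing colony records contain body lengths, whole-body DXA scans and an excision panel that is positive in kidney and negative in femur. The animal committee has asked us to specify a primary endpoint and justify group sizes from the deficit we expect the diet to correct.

Before fixing the endpoint, we will assay spine for excision in several mutants and score tails and spinal radiographs by genotype. A negative femur is insufficient because γGT-Cre can still recombine in the spine. Diet cannot undo congenital vertebral fusion or wedging, so counting their effects as correctable could leave the experiment underpowered. Evidence is too sparse to predict this for our allele.

If we find spinal excision or malformations, we will base the endpoint and group sizes on femoral density, reporting body length and whole-body density as potentially confounded. Otherwise, body length will be primary.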